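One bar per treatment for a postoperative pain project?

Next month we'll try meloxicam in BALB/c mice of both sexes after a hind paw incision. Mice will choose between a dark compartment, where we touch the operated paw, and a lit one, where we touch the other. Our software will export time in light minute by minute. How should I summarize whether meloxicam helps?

**Best answer:** Averaging everyone's time in light is customary, but could dilute relief if one sex has no measurable avoidance. After nerve injury, C57BL/6J males increasingly favor the light while females sometimes don't, so check for this in your model.

Plot each sex's vehicle time course and calculate each mouse's change in percent light time, final five minutes minus first five. Attributing either pattern to pain rather than exploration or habituation requires unstimulated, incised controls.

Compare meloxicam and vehicle changes wherever the vehicle mean's confidence interval lies above zero. Otherwise, report that sex as inconclusive.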